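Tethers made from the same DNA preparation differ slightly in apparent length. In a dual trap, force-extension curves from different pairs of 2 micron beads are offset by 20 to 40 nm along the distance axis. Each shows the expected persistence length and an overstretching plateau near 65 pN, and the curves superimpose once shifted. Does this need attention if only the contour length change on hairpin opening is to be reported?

No, a constant offset cancels when you take the difference between the folded and unfolded states of the same tether. A spread of 20 to 40 nm is just 1 to 2% of the bead diameter, which is ordinary size variation, and your persistence length, plateau and superimposing curves all point to good single tethers and sound calibration.

You can go straight on with the analysis.

1. Fit each tether's folded branch with an extensible worm-like chain, fixing the handle contour length at 0.34 nm per base pair and letting the distance offset float.

2. Keep that offset and the handle parameters for the unfolded branch, and add a single-stranded segment with a persistence length of about 1 nm. Fit its contour length, allowing for the roughly 2 nm width of the folded stem that is lost on opening.

3. Compare the result with about 0.59 nm per released nucleotide, including the loop, and report the mean and uncertainty across tethers, since pulls on one tether share a calibration error.

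Shift the curves without rescaling them, because rescaling would alter the length change. One sentence in the methods saying that curves were aligned along the distance axis to account for bead size variation is enough.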